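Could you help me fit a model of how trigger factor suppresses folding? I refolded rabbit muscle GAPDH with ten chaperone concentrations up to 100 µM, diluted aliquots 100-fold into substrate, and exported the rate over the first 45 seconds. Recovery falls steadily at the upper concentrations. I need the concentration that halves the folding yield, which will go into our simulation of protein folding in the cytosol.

Remeasure the yields before fitting. Bound subunits can be almost native, but rebinding delays their assembly in the cuvette, so 45-second rates miss more as chaperone rises. Your midpoint could largely reflect that delay.

Record until each trace stops steepening, initially allowing 30–60 minutes with ample substrate. Take each trace's steepest sustained linear slope, subtract the blank, and divide by the corresponding value for an equal amount of native enzyme. Fit those yields. Some decline may persist, but quote a halving concentration only if the corrected curve actually falls that far.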